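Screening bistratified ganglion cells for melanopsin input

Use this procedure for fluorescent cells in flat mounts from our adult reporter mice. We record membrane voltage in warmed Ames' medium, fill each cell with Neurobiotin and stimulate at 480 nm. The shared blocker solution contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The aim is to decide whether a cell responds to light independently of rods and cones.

1. **Include 1 μM ACET in the final bath.** The shared solution can leave OFF signaling active, probably through GluK1 kainate receptors, which ACET blocks. Without it, cells may hyperpolarize throughout illumination and burst afterward.
2. **Record control, L-AP4, added D-AP5/DNQX, then added ACET.** Even apparent ON cells can reveal OFF input.
3. **Give 15-second steps at roughly 11–13.5 log photons/cm²/s in each bath.** Leakage barely changes with brightness, whereas melanopsin responses grow above about 12.
4. **Compare the last five seconds with baseline, using the lower voltage envelope.** This limits contamination by spikes and transients. Inspect offset separately.
5. **Run a time-matched control without ACET.** Slow wash-in could mimic its effect.
6. **Consider melanopsin only for slow, lingering depolarizations surviving ACET.** Staining and tracer coupling help distinguish intrinsic from relayed signals.
7. **Confirm the block from your own voltage traces.** Leakage is documented in just one cell type, other labs' results are mixed, and population spiking may conceal it.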